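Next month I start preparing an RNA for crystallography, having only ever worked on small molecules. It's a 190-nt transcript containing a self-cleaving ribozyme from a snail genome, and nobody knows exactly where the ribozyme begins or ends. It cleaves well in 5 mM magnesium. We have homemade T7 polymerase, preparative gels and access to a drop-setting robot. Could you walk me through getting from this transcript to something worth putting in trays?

Find the minimal ribozyme first, because floppy flanks hinder crystallization.

1. Map the cleavage site by primer extension, and predict the fold using related sequences.
2. Test truncations from both ends in parallel in 5 mM magnesium. Remove whole hairpins and continue past inactive cuts, since a dispensable hairpin's remnant may mispair with the core. Keep the shortest construct that cleaves well with both ends trimmed.
3. Design six to ten variants, varying peripheral stem lengths and capping dispensable loops with stable tetraloops.
4. Block cleavage with a catalytic mutation or a synthetic strand lacking the attacking 2′ hydroxyl.
5. Transcribe 5 to 10 mL, using flanking ribozymes for uniform ends, and gel purify, keeping everything RNase-free.
6. Heat, cool, then add magnesium, and confirm one species on a native gel.
7. Screen at about 5 mg/mL and 20 °C.

If nothing diffracts, change constructs or try a U1A protein binding loop. Plan on iridium hexammine soaks for phasing.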